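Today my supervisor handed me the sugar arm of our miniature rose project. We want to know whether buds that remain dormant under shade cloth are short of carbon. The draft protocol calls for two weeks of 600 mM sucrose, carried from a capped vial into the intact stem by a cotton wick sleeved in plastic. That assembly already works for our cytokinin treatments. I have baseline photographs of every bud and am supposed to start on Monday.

The detail that matters is 600 mM on cotton. Our hormone solutions are very dilute, whereas sugar at 300 mM or more can form crystals along a wick, even a sleeved one. Evaporation presumably concentrates it on the fibers. I would have no idea what dose went in and could wrongly dismiss carbon shortage. I am keeping the concentration and putting cut tissue directly into the liquid.

On Monday I make sucrose at 205 g/L and fasten a full 1.5 mL tube next to the leaf whose axil holds my bud. I strip the leaflets apart from the pair closest to the stem, then plunge the newly cut central stalk, the rachis, into the tube before it draws in much air. From then on, I refill often enough that the tip never surfaces. The following Monday I take off 0.5 cm to renew the absorbing surface and put it straight back. Weighing against a tube with no leaf will reveal stalled uptake, which calls for an earlier cut.

The osmotic control is mannitol at equal osmolarity through an identically trimmed leaf. Wicks remain useful for the positive control, benzylaminopurine at 50–500 µM. If we later add wick-fed sugar, it stays at or below 200 mM, with its own mannitol control and a separate analysis.

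I also need evidence of arrival. In extra plants, about 3% of the sucrose will be ¹³C-labeled, with water-fed plants as the baseline. After four and eight days I harvest the bud's internode and those on either side. Enrichment appears as a rise in δ¹³C (‰) = (R/0.0112372 − 1) × 1000, where R is ¹³C:¹²C. Claiming import into buds requires measuring buds too.

Experience with this technique is limited to one cultivar, so I should verify uptake in our miniatures through day fourteen and confine my conclusion to this depth of shade.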